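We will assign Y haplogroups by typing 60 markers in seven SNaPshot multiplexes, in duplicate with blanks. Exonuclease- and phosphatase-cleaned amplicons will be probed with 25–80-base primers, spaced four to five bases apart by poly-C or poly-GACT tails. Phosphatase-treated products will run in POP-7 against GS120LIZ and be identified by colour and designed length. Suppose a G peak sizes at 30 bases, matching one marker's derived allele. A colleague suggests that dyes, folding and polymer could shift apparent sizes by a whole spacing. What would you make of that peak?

The assignment depends on a product's apparent size staying closer to its own designed length than to its neighbour's. With primers four to five bases apart, that allows an error of only about two bases.

The colleague's concern is large enough to matter. GS120LIZ measures mobility relative to fragments with a different dye and sequence. On a short oligonucleotide, the dye contributes substantially to mobility, and base composition, tails, residual folding and the polymer add their own effects. Offsets of roughly two to five bases are plausible at this end of the range, usually towards larger apparent sizes, and they differ between primers and dyes. A 25-base primer, extended to 26 bases, could therefore run near 30.

Colour resolves the ambiguity only if no neighbouring primer can incorporate G. Duplicates will reproduce the same shift, and blanks will not reveal it. Peak order and consistency with the Y tree are useful checks, but closely spaced products can overlap or exchange places.

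Run each extension primer singly under the same electrophoresis conditions, using DNA of known genotype or synthetic templates to represent both alleles. Set allele bins from those observed sizes, confirm them in the multiplex, and change the tails wherever same-colour bins overlap.

For now, the peak shows a G extension product of uncertain identity. Do not score the derived allele until it matches that marker's measured position.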